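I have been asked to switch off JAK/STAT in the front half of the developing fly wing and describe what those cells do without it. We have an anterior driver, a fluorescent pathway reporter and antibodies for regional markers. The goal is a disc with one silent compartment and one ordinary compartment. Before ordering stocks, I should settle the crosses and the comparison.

Ordinarily I would use stat92E or dome RNAi and compare halves, but that would not leave an ordinary posterior. The pathway holds down its own ligand, Unpaired, so depleted cells make extra. Their responsive neighbours then signal above normal, enough to form misplaced wing tissue.

My reagent therefore decides what the posterior experiences. I will order truncated, dominant-negative Dome, which traps the ligand while blocking the pathway, and accept possibly milder inhibition. I will measure each half against its counterpart in separate control discs to verify that the posterior stays normal.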